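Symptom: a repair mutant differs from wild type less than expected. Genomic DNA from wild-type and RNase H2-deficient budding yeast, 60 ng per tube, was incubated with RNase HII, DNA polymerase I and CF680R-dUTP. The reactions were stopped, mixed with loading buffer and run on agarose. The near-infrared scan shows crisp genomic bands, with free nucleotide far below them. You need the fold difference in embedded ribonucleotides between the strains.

Likely cause: The CF680R-dUTP stock carries fluorescent impurities that migrate with genomic DNA, so even a crisp band can include unincorporated dye. If this background equals the true wild-type signal, a fivefold difference reads as threefold. A dye standard curve cannot fix that.

Remedy:

1. Repeat the labeling, and pass every stopped reaction through a P30 gel-filtration spin column before loading. This is the essential change, because the resin holds back small molecules and lets DNA through.
2. Include no-DNA and no-polymerase controls with the full dose of dye, and run each with and without cleanup. A genomic-position band in the unpurified no-DNA lane confirms the diagnosis. If purified controls are not nearly blank, purify again.
3. Measure DNA after the column, since recovery varies.
4. Using dye standards in the gel, calculate dye per microgram as (band intensity − no-polymerase intensity) / (calibration slope × micrograms in the band).
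5. Subtract each strain's matched reaction without RNase HII, then divide mutant by wild type.

Treat the original intensities as upper bounds on incorporation.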